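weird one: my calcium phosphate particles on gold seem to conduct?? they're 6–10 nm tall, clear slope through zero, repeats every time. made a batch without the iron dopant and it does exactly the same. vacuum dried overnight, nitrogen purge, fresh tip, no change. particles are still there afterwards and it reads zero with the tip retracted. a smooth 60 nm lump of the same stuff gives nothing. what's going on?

Most likely it's leakage between the tip and the gold. Although 6 to 10 nm is too thick for direct tunnelling, insulating particles can appear to conduct at heights up to roughly 20 nm, even when dry and with repeatable curves. The mechanism is uncertain and the limit is far lower on some setups, so you need to measure yours. The undoped batch argues against iron, the silent lump argues against bulk conduction, and zero with the tip retracted makes an electronics artefact unlikely.

Run silica and gold particles spanning about 5 to 60 nm with the same substrate, tip type, drying and settings. Plot the slope near zero bias against the tip's height above the substrate in contact. Find the height above which silica falls to the noise while gold stays high, and interpret only points above it.

A direct short is also possible. The tip may miss or slide off the particle, which is easy when its radius is 20 to 30 nm, or its flank may touch a neighbouring gold grain. Less likely, some of those bumps are gold themselves, which a substrate treated with particle-free solvent would reveal.

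The quickest test for a short is to compare curves on a particle and on bare gold beside it, using the same tip and force. Stay within about ±50 mV and make sure the amplifier isn't saturating. Similar slopes point strongly to a short, though a smaller slope could still be leakage. If you have a series resistor, check whether its value is all you're measuring.

Then record height and current together in a force mapping mode, at about 1 nN with a soft lever, to confirm that you were on top when the current was read. Follow with a force ramp from 1 to 20 nN on one particle. A sudden current onset with a jump in the force curve suggests slipping or punching through. To prevent shorts, use template-stripped gold, a sharper conductive probe and the lowest stable force, and reimage just before and after each sweep.

I'd only consider real conduction if your particles carry current at heights where silica doesn't. Until then, report that current was observed but couldn't be distinguished from leakage, which establishes neither conduction nor insulation.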